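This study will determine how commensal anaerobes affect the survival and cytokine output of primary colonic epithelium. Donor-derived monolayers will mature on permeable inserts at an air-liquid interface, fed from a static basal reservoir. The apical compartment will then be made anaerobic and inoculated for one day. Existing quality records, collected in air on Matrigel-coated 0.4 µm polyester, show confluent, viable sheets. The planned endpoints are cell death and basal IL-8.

**Culture support.** Aerobic records cannot qualify these inserts. On this membrane, anaerobiosis produces damaged patches, and even harmless bacteria can then cause extensive cell loss that would be misread as toxicity. Larger pores alone prevent confluence.

The primary analysis will therefore use 8 µm polyester bearing a roughly 5 µm collagen I film. Membranes will receive plasma for 5 minutes, 5% aqueous 3-aminopropyltriethoxysilane for an hour, a wash, and 1% glutaraldehyde for 30 minutes, followed by air-drying. Neutralized collagen (1 mg/mL, 200 µL per 12 mm mold) will be gelled on top and dried at 40 °C for at least 5 hours. Films will be rinsed, mounted on oxygen-impermeable inserts, disinfected, and coated with 1% Matrigel.

**Qualification.** Because supporting evidence is limited, each donor will first undergo the complete exposure on both supports.

**Comparisons.** Whole-membrane coverage will accompany every death fraction, which omits detached cells. IL-8 will be compared with matched bacteria-free composite inserts, since the support itself can raise secretion severalfold.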